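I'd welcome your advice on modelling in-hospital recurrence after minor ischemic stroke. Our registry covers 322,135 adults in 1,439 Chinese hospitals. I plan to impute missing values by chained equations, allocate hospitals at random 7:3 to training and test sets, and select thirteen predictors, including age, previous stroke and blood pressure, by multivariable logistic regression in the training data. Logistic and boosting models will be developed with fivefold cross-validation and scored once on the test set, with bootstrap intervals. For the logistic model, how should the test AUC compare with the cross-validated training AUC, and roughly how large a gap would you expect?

The expected gap depends on how much the model overfits and how much the two sets of hospitals differ. The split gives about 1,007 training hospitals and 432 test hospitals, with roughly 225,000 and 97,000 patients. Even a recurrence rate of 2% would supply about 4,500 training events. Selecting thirteen predictors before cross-validation introduces some optimism, but with hundreds of events per predictor it should amount to a few thousandths of AUC at most.

Allocating whole hospitals could produce differences in case mix, recurrence rate or recording practice. To matter, these would have to alter the spread of risk or the predictor effects substantially, since a different event rate alone does not change AUC. Random allocation of so many hospitals should average out most differences unless a few centres supply a large share of events. The main consequence is slightly more sampling noise, which is captured by bootstrapping hospitals. Grouping the cross-validation folds by hospital also makes the two estimates directly comparable.

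Imputing before splitting allows some test information into development. Sharing predictor distributions is negligible at this scale, although using test outcomes to fill a strong, frequently missing predictor could inflate performance. That would tend to raise both AUCs rather than separate them, and is avoided by fitting the imputation in training data and applying it without held-out outcomes.

The logistic model's test AUC should therefore be almost the same as its cross-validated training AUC. A rough expectation is a gap of about 0.01 or less, occasionally nearer 0.02 if events are scarce or hospitals vary widely. The test value could fall on either side, and a slightly higher result would be unremarkable. A drop of 0.03 or more would justify examining influential hospitals and differences in data processing.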